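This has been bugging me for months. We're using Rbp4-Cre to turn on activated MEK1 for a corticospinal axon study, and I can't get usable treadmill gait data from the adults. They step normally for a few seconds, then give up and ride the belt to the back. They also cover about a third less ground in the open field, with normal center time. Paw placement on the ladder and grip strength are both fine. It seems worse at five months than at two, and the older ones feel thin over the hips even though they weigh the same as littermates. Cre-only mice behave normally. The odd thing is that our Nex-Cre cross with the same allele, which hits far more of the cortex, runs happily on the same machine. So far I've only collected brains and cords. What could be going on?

My best bet is that they're systemically ill. Rbp4-Cre also recombines in liver, and using it to activate MEK1 produces enlarged livers, whereas Nex-Cre is largely neuronal. Normal stepping, grip and ladder placement suggest fatigue, and thin hips at normal weight suggest a large liver masking wasting. The link to fatigue is unproven, so report the open field result as lower spontaneous activity, possibly from liver disease.

Ask your vet to examine them and help necropsy two or three older mutants with littermates. Before perfusing, take blood for a count, ALT, albumin, glucose and creatine kinase, and freeze liver for a recombination PCR. Weigh and fix liver, spleen, heart, lungs, fat and hindlimb muscle, and compare liver-to-body weight ratios. That also covers the next candidates: anemia, heart or lung disease, and myopathy. A Cre reporter cross will show which organs recombine.

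If you find peripheral disease, collect gait data at two months or younger, using short bouts at 10 to 15 cm/s or a voluntary walkway. For cleaner adult data, use Nex-Cre or deliver Cre to corticospinal neurons by AAV. If everything is normal, compare the two drivers' brain expression for regions only Rbp4-Cre hits.

Meanwhile, score body condition weekly, since weight will miss their decline, and be cautious with injectable anesthetics, which a diseased liver clears slowly. Don't ration chow to motivate them, as even mild restriction can kill these mutants. For food rewards, pilot a 2 to 4 hour fast before a 5 minute session, only in mice in good condition.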